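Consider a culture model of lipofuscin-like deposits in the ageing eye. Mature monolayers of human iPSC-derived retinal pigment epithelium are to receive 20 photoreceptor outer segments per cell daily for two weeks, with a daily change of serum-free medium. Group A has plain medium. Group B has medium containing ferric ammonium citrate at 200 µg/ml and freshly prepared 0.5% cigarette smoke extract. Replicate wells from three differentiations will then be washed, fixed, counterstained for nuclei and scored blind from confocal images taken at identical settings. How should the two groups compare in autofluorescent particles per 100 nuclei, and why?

The comparison depends on how completely the cells digest each day's meal. Healthy RPE clears most ingested outer segment material, leaving a little fluorescent residue. Your iron dose, roughly 0.6 to 0.7 mM, together with smoke oxidants should promote peroxidation of the highly unsaturated outer segment lipids. The resulting aldehydes cross-link proteins into fluorescent, poorly digestible material and can impair lysosomal enzymes, so more residue should persist after each feed.

I did consider whether you would simply be measuring toxicity, since dying cells can fluoresce and lost nuclei could inflate the ratio. That would require substantial cell loss or widespread debris. Mature RPE monolayers have strong antioxidant defences and store iron in ferritin, and 0.5% smoke extract is a modest dose, so sublethal stress is more likely. Your images will reveal any major damage through nuclear density, condensed nuclei and gaps in the sheet.

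Stress could also reduce phagocytosis, leaving less material to accumulate. However, only a small fraction of each meal normally remains, so even a modest loss of digestive efficiency can multiply the residue. Uptake would have to fall sharply to offset that, which seems unlikely in an intact monolayer.

You should expect Group B to have more autofluorescent particles per 100 nuclei than Group A, probably with a greater total area too, because oxidative damage and poorer lysosomal degradation leave more lipofuscin-like material behind. Group A should still show some particles from feeding alone, and the size of the difference will need to be measured.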